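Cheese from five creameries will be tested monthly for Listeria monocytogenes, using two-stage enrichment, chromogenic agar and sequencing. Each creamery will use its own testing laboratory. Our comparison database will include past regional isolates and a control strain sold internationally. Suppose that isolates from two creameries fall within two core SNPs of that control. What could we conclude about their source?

Referee's response: Very little as yet, because the nearest relative would be something held in a great many places. Where such a strain also survives outside laboratories with little change, unrelated routes deliver the same genome. Salmonella Typhimurium ATCC 14028 behaves this way, possibly owing to repeated escapes. Whether your Listeria control does is something to check.

If so, blaming the laboratories could leave contaminated cheese on sale, while linking the creameries could invent a common supplier.

The match by itself establishes neither explanation and cannot cancel a positive. Report the source as unresolved. Ask both laboratories which controls they handled and when, and compare whole assemblies for engineered markers or newly acquired plasmids and prophages. Review other matching isolates, verifying their origins with submitters: recovery by independent laboratories without the strain would support real circulation. Have unopened cheese tested at one such laboratory.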